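A fungal colony growing on two drugs shows that two parents, each resistant to one, have fused. But the fused cell must also multiply. In species whose nuclei merge early, mutants blocked in that merger fuse normally yet give few colonies, probably because the products arrest or die.

Drugs against the parasite Theileria can be screened by whether infected white blood cells stop growing. Some compounds deplete the parasite while its host grows on for days, possibly sustained by the survivors. Both assays lose real events by requiring a further one.

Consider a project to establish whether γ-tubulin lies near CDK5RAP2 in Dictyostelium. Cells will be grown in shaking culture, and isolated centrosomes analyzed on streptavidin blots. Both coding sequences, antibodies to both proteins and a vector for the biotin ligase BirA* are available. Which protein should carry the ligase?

Here too, detection takes a further event, so true positives can drop out. Proximity corresponds to fusion or parasite loss, and accepting biotin to outgrowth or host arrest. A partner that accepts little would be wrongly rejected.

Experience identifies γ-tubulin as such a partner. Tagged CDK5RAP2 barely labels it, whereas tagged γ-tubulin labels CDK5RAP2 strongly and itself weakly. Substrate quality can thus override distance, even for the bait.

Build both fusions and include a ligase-only control. Cut each blot into strips, probe separately with streptavidin and antibodies, and realign them. Accept strong, specific labeling in either direction, and regard a bait that labels its partner well but itself poorly as a probable poor substrate.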